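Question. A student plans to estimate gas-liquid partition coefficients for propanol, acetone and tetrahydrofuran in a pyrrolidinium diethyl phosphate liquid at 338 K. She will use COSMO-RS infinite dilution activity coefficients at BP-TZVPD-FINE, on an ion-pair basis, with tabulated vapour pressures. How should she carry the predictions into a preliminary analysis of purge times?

Model answer. She is trusting the top level of theory for absolute values. That can fail when a different part of the calculation limits accuracy, as the interaction model probably does here. For alkanes in such liquids, FINE can be tenfold high, whereas the cheapest level, BP-SVP-AM1, comes closest, somewhat low, and BP-TZVP lies lower again.

Those large FINE errors concern hydrocarbons, however. Her solutes are an alcohol, a ketone and a cyclic ether, the families for which FINE tends to be best. She should keep it and calculate purge times as inversely proportional to activity coefficient times vapour pressure. Agreement varies between labs, so the ordinary check against any measured value applies, but she can proceed with FINE, allowing roughly 30% uncertainty.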